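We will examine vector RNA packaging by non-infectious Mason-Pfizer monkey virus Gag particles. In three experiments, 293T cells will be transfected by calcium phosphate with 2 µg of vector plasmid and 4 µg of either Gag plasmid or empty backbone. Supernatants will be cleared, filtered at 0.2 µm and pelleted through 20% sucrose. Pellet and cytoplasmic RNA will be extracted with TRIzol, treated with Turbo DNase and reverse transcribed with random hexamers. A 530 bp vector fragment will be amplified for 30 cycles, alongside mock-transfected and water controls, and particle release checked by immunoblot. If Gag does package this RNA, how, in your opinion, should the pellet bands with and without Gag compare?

Suppose we reached the wrong answer with clean controls, and let's trace it backwards. Our PCR cannot distinguish cDNA from vector plasmid, and calcium phosphate leaves plenty of plasmid in the medium. Mock and water controls never contained it, so they would stay blank. The step they cannot check is DNase digestion.

How likely is enough DNA to survive? Clearing and filtration remove much of the precipitate, the cushion disfavours free DNA, TRIzol partitions most remaining DNA away from RNA, and Turbo DNase then needs only one cut within our 530 bp target. Traces may remain, but a strong band at 30 cycles is unlikely. Our empty-backbone sample also receives the same vector dose, so ordinary carryover should appear there too. To mimic packaging, DNA would have to follow Gag selectively and then survive digestion after extraction has removed its protection. Reactions without reverse transcriptase would check this cheaply, including for the cytoplasmic samples.

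We could also pellet vesicles carrying vector RNA without Gag. That might give a faint band, but it would have to rival particle-associated RNA to obscure the comparison, which is unlikely with good Gag release.

So we should expect a clear 530 bp pellet band with Gag and little or none without it, while both cytoplasmic samples give similar bands. With Gag detected in the pellet, that supports packaging, although endpoint intensity will not measure its efficiency.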